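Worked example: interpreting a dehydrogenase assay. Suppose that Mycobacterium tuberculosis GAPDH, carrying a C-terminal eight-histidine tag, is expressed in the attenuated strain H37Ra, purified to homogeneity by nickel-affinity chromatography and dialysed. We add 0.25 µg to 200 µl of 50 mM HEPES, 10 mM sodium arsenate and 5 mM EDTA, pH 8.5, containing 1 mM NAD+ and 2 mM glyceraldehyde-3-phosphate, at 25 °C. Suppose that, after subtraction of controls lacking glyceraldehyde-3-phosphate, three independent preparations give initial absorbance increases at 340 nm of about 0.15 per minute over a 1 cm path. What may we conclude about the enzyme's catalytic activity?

The increase at 340 nm reports NADH formation, and subtracting the controls isolates the part that depends on glyceraldehyde-3-phosphate. Arsenate replaces phosphate and gives a product that hydrolyses spontaneously, so the reaction runs forward with one NADH formed per substrate molecule oxidised.

Using an extinction coefficient of 6,220 M⁻¹ cm⁻¹, 0.15 absorbance units per minute corresponds to 24 µM NADH per minute. In 200 µl, that is 4.8 nmol per minute, and dividing by 0.25 µg gives about 19 µmol per minute per mg. For a subunit of roughly 37 kDa, this is about 12 turnovers per second. Only about 2% of the NAD+ is used in the first minute, consistent with an initial rate.

Might the C-terminal tag have disturbed folding, tetramer assembly or substrate access? That would be a possible explanation for an inactive preparation, but this protein turns over briskly, so its active sites are evidently assembled and accessible. A tag cannot create dehydrogenase activity, and any modest effect on rate would leave the conclusion intact. We do not need an N-terminally tagged version to interpret the result.

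We conclude that the purified recombinant enzyme is a catalytically active, NAD+-dependent glyceraldehyde-3-phosphate dehydrogenase, with a specific activity of about 19 U/mg at pH 8.5 and 25 °C under these assay conditions, reproduced across three independent preparations.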